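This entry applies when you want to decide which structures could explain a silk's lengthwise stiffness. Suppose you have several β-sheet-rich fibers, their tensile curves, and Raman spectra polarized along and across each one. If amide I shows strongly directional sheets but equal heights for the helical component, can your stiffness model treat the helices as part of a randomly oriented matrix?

A Raman peak sums scattering from everything that vibrates at that frequency within the laser spot. Equal heights can therefore come from disorder, opposing contributions or particular tilt angles. In native recluse ribbon silk, helical amide I can be unpolarized while other helix-associated bands are clearly polarized. Treat this as a possibility in other silks, and check before building randomness into your model.

1. Obtain spectra spanning 1150–1750 cm⁻¹ for each fiber, with laser polarization and analyzer both along the axis and then both across it.
2. Fit each pair using Gaussian–Lorentzian peaks with common positions, widths and shapes. Put five in amide I, including the helical one at 1658 cm⁻¹, and begin with six in amide III.
3. Convert heights to P = (I∥ − I⊥)/(I∥ + I⊥). Above all, compare 1658 cm⁻¹ with 1266 and 1416 cm⁻¹. Never depend on 1241 cm⁻¹ alone, as it is assigned to β-sheet too.
4. Run 15 refits from random starts, shifting positions and widths by up to ±5 cm⁻¹, heights by up to 10% and Lorentzian content across 0–100%. Agreement does not confirm the peak count or assignments.
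5. Inspect the controls. Most coil bands should lie near zero, and most sheet bands should have similar magnitudes of P.
6. Alter the number and widths of neighboring peaks. Count polarization as inconclusive if it depends on these choices.

If all three bands are near zero, report no detectable helix alignment and use a random matrix as a stated assumption.

If only 1266 and 1416 cm⁻¹ remain polarized, orientation is unresolved. Aligned α- and 3₁-helices may offset each other in amide I, or aligned sheets, turns or side chains may be supplying the polarization elsewhere. Keep the aligned sheets in your model, calculate stiffness with both aligned and random helices, and obtain orientation-sensitive NMR or diffraction before favoring either version.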